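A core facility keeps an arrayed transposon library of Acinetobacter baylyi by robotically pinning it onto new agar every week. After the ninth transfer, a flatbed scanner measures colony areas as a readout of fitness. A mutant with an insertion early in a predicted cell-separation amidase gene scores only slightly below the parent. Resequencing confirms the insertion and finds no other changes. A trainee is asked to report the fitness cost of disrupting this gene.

1. Start by scanning minimally passaged mutants beside their descendants. Why does this matter most?

Each pinning is a passage. An amidase mutant can regain much of its growth within about five, without any suppressor appearing in its sequence. The ninth plate may therefore understate the cost. Support for this comes from a single species, so it needs testing in this one.

2. How should the trainee set up the comparison?

He should remake the insertion in several independent clones unless stocks were frozen at isolation. He should keep small or sticky colonies and freeze them immediately. Next he should transfer mutants and parent to match the library's history, meaning nine pinnings plus its construction passages, and freeze intermediates. Finally, he should revive early and late stocks with minimal regrowth and scan them on shared plates. Gentle wet mounts will show whether very long chains have disappeared, which colony area cannot reveal.

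3. Which fitness value belongs in the report?

If colony area relative to the parent rises with transfers, he should give both values and their passage counts, using the earliest to estimate the cost. If fresh clones match their descendants, the library score is reasonable for colony growth.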